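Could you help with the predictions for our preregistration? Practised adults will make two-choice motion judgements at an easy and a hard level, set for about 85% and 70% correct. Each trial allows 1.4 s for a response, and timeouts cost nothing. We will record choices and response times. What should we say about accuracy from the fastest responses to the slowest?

Predict that both conditions peak early, then slide to about 50% at 1.4 s, with hardly any timeouts. The easy condition has further to fall.

Once people know how long they have, they appear to demand less evidence as that time runs down, even when missing is free. The final responses are close to guesses at either difficulty. Merely cutting off a fixed-bound diffusion model at 1.4 s gives an above-chance plateau that can overstate final accuracy by around 20 points.

Register three joint criteria: a steep decline, approximately chance accuracy at the limit and rare omissions. Decline alone could reflect variable evidence quality.

For each participant and condition, fit trial accuracy against response time (RT) as logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0). Require b1 ≥ 0 and choose a by least-squares grid search. Report the group confidence interval at 1.4 s.

The literature is mixed, so also commit to checking that the RT tail is smooth and that this regression stays above chance on fixed-bound simulations.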